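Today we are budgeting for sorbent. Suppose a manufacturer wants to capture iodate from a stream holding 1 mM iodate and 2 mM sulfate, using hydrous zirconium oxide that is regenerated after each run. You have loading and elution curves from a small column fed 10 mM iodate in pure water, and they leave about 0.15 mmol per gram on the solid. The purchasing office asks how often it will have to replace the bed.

You might reason that this stream will load only a few tenths of a millimole per gram, so losing 0.15 ruins the bed almost immediately. Or you might compound a percentage loss every cycle. Both budgets assume that the residue is a constant of the material, and it isn't. You get it by loading concentrated iodate with no competitor. With a more dilute stream containing sulfate, hardly any usually remains. Perhaps sulfate takes the irreversible sites too. That is unsettled, and you would test it by loading at both concentrations, with and without sulfate.

So before pricing anything, saturate a fresh column with the actual stream. For each fraction, multiply feed minus effluent concentration by volume, and add these up, negatives included. That gives you the amount bound. Rinse, strip thoroughly with 0.1 M NaOH, and divide what emerges by that amount. Rinse, restore with 0.1 M HCl until the pH values at both ends match, and go around several times, keeping the first result apart.

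Budget provisionally for a reusable bed of modest capacity. Only extended cycling will tell you its lifetime.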